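When the Aggregatibacter actinomycetemcomitans type I-F1 CRISPR system is expressed in E. coli, Cascade suppresses M13 plaques without any Cas2/3. If you compare Cas2/3 mutants by plaque counts, a dead nuclease can therefore look active. A non-targeting control will not expose this, because it removes binding and degradation together.

This protection depends on Cascade binding its target, although which step of infection it blocks is unknown. Expect it with normal 32-nucleotide spacers and extended ones. It is not established for other phages or type I systems, but a Cascade-only control is cheap, so include one there too.

Plaque counts with a non-targeting control remain sufficient if you only ask whether a strain resists the phage, or already know that protection in your setup vanishes without Cas2/3.

To test Cas2/3 in cells with this system, use transformation with a multicopy target plasmid. Efficient plasmid interference needs the complete system, although Cascade alone still has a marked partial effect. The extra interference most likely reflects degradation by Cas2/3. One way to run the assay is to transform BL21-AI expressing the system with target and non-target pUC19, using 0.1 mM IPTG and 0.2% arabinose for induction. Calculate interference as non-target divided by target colonies per microgram.

Do not substitute a mismatched target for the Cascade-only control. Mismatching positions 27–32 from the PAM prevents cleavage and preserves binding affinity in vitro, but it also shortens the R-loop, so it may underestimate what binding alone does in cells.

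For direct evidence of cutting, a standard cleavage gel works, because purified Cascade alone does not cut the target. One working recipe is 5 nM supercoiled target plasmid, 30 nM Cascade, 1 µM Cas2/3 and 1.5 mM CoCl2 for an hour at 37 °C. Expect nicking without ATP, and degradation with 2 mM ATP and a regenerating system.

Whenever you compare mutants in cells, run them in triplicate beside Cascade plus empty vector and Cascade plus wild-type Cas2/3, keeping the crRNA, host and induction the same. The gap between these two controls is your measuring range, so it must clearly exceed replicate scatter. Score each mutant within that gap, and credit Cas2/3 only with the interference that exceeds Cascade alone.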